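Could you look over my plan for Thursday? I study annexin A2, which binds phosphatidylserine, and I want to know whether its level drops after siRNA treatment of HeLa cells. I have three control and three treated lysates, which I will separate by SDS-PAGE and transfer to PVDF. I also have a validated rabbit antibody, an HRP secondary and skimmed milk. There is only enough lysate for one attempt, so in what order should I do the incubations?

Block first, then add your antibody. The order becomes a concern when lipids are spotted on a membrane and a purified protein has to find them. In that assay, blocking beforehand can weaken the signal, possibly by covering the small head groups, so the protein and blocker are applied together. Your membrane will carry proteins transferred from a gel. This is an ordinary western blot, and annexin's affinity for lipids plays no part in its detection.

1. After transfer, record a total protein stain for normalization.
2. Block for one hour at room temperature in fresh 5% milk in PBS with 0.1% Tween 20.
3. Incubate with the primary antibody at its validated dilution overnight at 4°C.
4. Wash four times for 10 minutes, add the secondary for one hour, and wash again.
5. Take several exposures and quantify one without saturation.

Keep all six samples on one membrane, and divide each annexin band by the total protein in its lane. Consistently lower values in the treated lanes support a knockdown.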